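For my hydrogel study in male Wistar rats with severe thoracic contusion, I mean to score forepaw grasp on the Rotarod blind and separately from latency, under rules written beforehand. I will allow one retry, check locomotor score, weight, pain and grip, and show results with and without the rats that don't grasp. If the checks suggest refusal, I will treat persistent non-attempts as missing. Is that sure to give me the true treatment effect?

A zero on the rod can come from a rat that tried and fell or from one that never took hold, and the second rat may be either unwilling or unable. My grasp record will separate the two behaviors, but it can't tell me the motive.

So no, there is no guarantee. A good retry, or a match with the rats that stay on across all four checks, makes refusal likely, and treating those non-attempts as missing is then just the first thing to try.

The plan is still better than latency alone. If a fraction p refuses independently of ability and treatment, keeping their zeros multiplies the expected hydrogel effect by (1 − p). If non-graspers are really my weakest rats, removing them flatters recovery. Low BBB locomotor scores or high weights among them would warn me of that.

I will go ahead, list non-attempts by arm and week, and say whether the two analyses agree. The version with zeros stays primary unless my prewritten check points to refusal.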